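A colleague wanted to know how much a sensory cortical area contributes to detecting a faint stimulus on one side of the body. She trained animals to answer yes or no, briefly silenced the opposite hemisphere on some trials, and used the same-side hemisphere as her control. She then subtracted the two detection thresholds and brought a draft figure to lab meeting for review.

Her subtraction assumes that the control does nothing. However, ipsilateral silencing can encourage "yes" answers, even without a stimulus, while contralateral silencing encourages "no". Her figure would count both biases as lost sensation.

She should interleave contralateral, ipsilateral and simultaneous bilateral silencing, include blank trials, and compare each condition with no laser. Silencing both sides can restore the balance. If it does, the remaining drop in psychometric slope estimates the sensory contribution, which may be far smaller than her draft suggests. Published results are mixed, so she must first confirm that bias returns to baseline.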